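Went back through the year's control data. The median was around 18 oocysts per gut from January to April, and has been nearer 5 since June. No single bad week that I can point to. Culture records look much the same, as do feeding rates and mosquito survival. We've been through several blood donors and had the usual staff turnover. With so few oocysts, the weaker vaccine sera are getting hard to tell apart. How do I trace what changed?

My first suspect is the parasite line, which can lose infectivity with passage while gametocytaemia and exflagellation look fine. Thaw an early vial now, since it needs about a month to reach a feed. Meanwhile, compare April and June records in this order:

1. Check time since thaw. If the fresh vial restores counts, bank it and rethaw every two to three months.
2. Check serum and medium lots. Grow parallel cultures in old and current lots, then reserve a large serum pool that transmits well.
3. Log temperatures at the feeder (37°C) and cups (26°C). Summer warmth approaching 30°C harms early infection, and new staff may let blood cool in transit.
4. Ask about changes in lighting, feed time, larval diet or antibiotics, and restore the spring routine. Have staff demonstrate their feeds, because habits rarely reach the records. Darkness around the feed can raise oocyst counts, at least in coluzzii, so ask whether cups used to be covered. To check it in your colony, compare lit cups with cups kept dark from three hours before feeding until the next morning.

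The quickest split is to feed current and fresh cultures to both your mosquitoes and another lab's, ideally twice. Low counts that follow the culture implicate the line, while those that follow the colony implicate rearing. If all are low, look at serum and feeding conditions. If nothing helps, import a proven stock.

Until then, dissect 40 to 60 mosquitoes per serum, repeat weak sera across independent feeds, and include a reference antibody near 50% inhibition.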